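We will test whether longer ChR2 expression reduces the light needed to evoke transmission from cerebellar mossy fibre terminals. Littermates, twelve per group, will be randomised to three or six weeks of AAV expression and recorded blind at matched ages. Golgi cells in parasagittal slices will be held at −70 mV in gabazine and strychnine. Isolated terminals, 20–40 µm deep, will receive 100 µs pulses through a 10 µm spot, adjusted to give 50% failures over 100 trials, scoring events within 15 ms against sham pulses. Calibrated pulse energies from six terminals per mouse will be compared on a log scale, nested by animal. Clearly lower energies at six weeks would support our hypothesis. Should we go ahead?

The measured energy is the point at which light produces a detectable synaptic current on half the trials. It depends on excitation of the terminal, transmitter release and detection in the Golgi cell, so each could contribute to a group difference.

Spontaneous currents could be mistaken for successes, but sham pulses estimate their contribution over the same window. Gabazine and strychnine remove fast inhibitory currents. A 15 ms window could admit responses relayed through granule cells, yet these still require transmission from the stimulated mossy fibre, and a single terminal will usually drive that route weakly. Direct photocurrent would require ChR2 in the recorded cell and would be conspicuous by its immediate onset and lack of failures.

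Failures could reflect either missed spikes or unsuccessful release, and prolonged viral expression might alter release probability. That would matter if the claim concerned channel density or spike threshold. The hypothesis, however, concerns the light needed to evoke transmission, which is what the procedure measures. The brief pulse also largely ends before release begins, limiting the effects of sustained illumination.

Optical differences could change the apparent threshold, but the spot size is fixed, depth is restricted and energies are calibrated. Matched recording ages remove maturation of the tissue as an explanation, although they necessarily entail different injection ages. Choosing visible terminals might favour the brightest ones at three weeks, which would tend to shrink the predicted difference. If expression time had no effect, these features give little reason to expect consistently lower energies at six weeks.

The experiment should go ahead as planned. The remaining risks appear small, and clearly lower energies across animals at six weeks would support, with reasonable confidence, the conclusion that longer expression reduces the light needed for transmission.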